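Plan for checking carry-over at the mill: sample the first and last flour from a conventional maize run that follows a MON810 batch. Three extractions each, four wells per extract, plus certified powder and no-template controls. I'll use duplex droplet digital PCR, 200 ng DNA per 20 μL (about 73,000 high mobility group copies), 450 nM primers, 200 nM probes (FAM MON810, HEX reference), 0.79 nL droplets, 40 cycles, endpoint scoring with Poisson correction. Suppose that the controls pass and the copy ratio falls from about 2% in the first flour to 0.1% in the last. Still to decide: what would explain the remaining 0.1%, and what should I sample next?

Let's first put the 0.1% into molecules. It means about 73 MON810 copies per well, or nearly 900 loaded across twelve wells. Even with some droplets unread, we count several hundred, giving a counting error of roughly 4 to 5%. With clean blanks, that is well beyond a few stray positives.

Could the abundant reference be suppressing the rare target? We have 73,000 copies in 20 μL, so a 0.79 nL droplet holds about 2.9. Around 6% of droplets stay reference-negative, which is plenty for the Poisson correction. Most MON810 molecules do share a droplet with the reference, but the contest there is about one against three, even though it is one against a thousand in the tube. Each target has its own primers and probe, and we only need the endpoint signal to cross a threshold. Competition might dim the double positives, but it would have to hide half of them to halve our answer. That is unlikely with passing certified material, and the loading per droplet is the same in both flours, so it would not create a twentyfold fall.

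So we have real MON810, and the question is its source. The decline fits the previous batch being flushed out. The remainder could be the tail of that process, with held-up flour shedding from sifters, conveyors or filters. It could equally have arrived in the conventional maize, where 0.1% is a plausible level from cross-pollination or shared transport. Two time points cannot separate these.

We should next sample the incoming conventional grain, before it touches shared equipment, and grind a composite of roughly ten thousand kernels or more on a clean grinder. If it reads near 0.1%, the lot explains the remainder. If it is negative or much lower, we have continuing carry-over, and we sample the hold-up points and timed flour portions to locate it and set the flush length.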